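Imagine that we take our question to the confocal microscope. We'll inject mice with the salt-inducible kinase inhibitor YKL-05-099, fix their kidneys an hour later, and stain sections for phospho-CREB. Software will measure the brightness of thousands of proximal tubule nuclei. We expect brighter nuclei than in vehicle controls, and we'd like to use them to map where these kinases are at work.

Now, that kidney shared a circulation with the parathyroid glands. This drug raises parathyroid hormone, PTH, in about an hour, and PTH makes tubule cells phosphorylate CREB. You could be mapping the hormone's action, and counting more nuclei would never tell you.

What we know comes from chromatin at the Cyp27b1 enhancers. There, YKL-05-099 lifts phospho-CREB severalfold, most likely through PTH. Another inhibitor, SK-124, brings in the coactivator CRTC2 and leaves both PTH and phospho-CREB alone. Whole-nucleus staining is a different measurement, so take that as your cue to check.

Begin with SK-124, and stain for nuclear CRTC2 as well. Run YKL-05-099 and PTH beside it, each with its matching vehicle, and try 30 minutes for the PTH kidneys. Above all, draw blood. Different labs get different results, so you want your own PTH values at half an hour, one hour, three hours and fixation, with vehicle animals sampled on the same clock.

Then put on your kinase map only those changes that also show up when the hormone hasn't risen.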